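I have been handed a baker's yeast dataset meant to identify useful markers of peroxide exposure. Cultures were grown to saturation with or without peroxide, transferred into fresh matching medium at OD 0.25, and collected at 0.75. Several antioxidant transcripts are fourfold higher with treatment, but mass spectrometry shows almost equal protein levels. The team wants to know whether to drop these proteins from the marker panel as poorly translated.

Most yeast proteins are lost mainly through dilution by growth, whereas transcripts are replaced much faster. My protein data therefore partly describe the starter cultures. The inherited fraction is f = 0.25/0.75, or one third.

Matching the media does not protect me. The treated starter may have destroyed its peroxide and relaxed, while the untreated one built up antioxidant enzymes at saturation, possibly to higher levels. Quiet general stress markers would not exclude that.

For a stable protein, I expect a ratio of [fT + (1 − f)r]/[fC + (1 − f)]. Here r is the mRNA ratio, assumed constant, and T and C are treated and control starter protein levels relative to steadily growing controls. With r = 4, hypothetical values of T = 2 and C = 8 give exactly 1 with normal translation.

That is only a possibility, so I will measure both starters separately and resample after about eight exponential doublings with exposure maintained. Protein ratios approaching mRNA ratios would support carryover. Meanwhile, the proteins stay on the panel.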